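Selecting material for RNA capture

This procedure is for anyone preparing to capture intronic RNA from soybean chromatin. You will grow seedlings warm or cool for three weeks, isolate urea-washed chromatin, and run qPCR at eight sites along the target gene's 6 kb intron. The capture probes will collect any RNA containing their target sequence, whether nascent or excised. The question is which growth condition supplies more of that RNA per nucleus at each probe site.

The quantity wanted here is an amount of RNA on chromatin, and no rate will be inferred from it. Chromatin profiles can mislead when their slope is used to separate initiation from splicing, since a splicing change may leave no visible tilt. Here every molecule containing the target counts, however it came to be in the pellet. Ordinary chromatin qPCR answers the question directly.

1. Harvest at least three biological replicates per condition at the same time of day, so that daily rhythms do not enter the comparison.
2. Isolate and count nuclei, and take equal numbers forward, because the result is to be expressed per nucleus.
3. Prepare chromatin with identical urea buffer, volumes and wash times throughout. Use the wash intended for the capture, so that you measure the material you will actually use.
4. Add an equal amount of an unrelated spike-in RNA to each pellet in extraction reagent. This tracks losses during purification and reverse transcription.
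5. Extract the RNA and treat it with DNase, since genomic DNA carries every intronic target.
6. Reverse transcribe with random primers, which do not require a poly(A) tail. Include the routine reactions without enzyme to reveal leftover DNA.
7. Run all eight amplicons and the spike-in assay. Use dilution series to obtain each primer pair's amplification factor E, which is 2 for perfect doubling.
8. For each assay, calculate Q = E^(Cq warm − Cq cool). Divide each intronic Q by the spike-in Q to obtain the cool/warm abundance ratio corrected for recovery.
9. Average the log ratios across replicates and plot them by position with confidence intervals. Keep the sites separate, because each represents a different probe target.

Record the results as relative chromatin-associated intronic RNA per nucleus, and grow the capture material under the condition that gives more at your probe sites.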